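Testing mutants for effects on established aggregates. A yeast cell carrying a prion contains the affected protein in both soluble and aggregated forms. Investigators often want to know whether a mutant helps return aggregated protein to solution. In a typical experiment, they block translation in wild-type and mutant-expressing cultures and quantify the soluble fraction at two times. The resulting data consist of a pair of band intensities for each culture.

These intensities reflect two opposing processes:

dS/dt = release − k × ends × S.

Here S is soluble protein, k is the conversion rate constant, and ends counts growing aggregate ends. Blocking translation leaves the capture term intact. In stable, slowly fragmented variants, capture dominates and S falls. Demanding an increase therefore overlooks mutants whose extra release only offsets that fall.

The proper reference is wild type carrying the same variant at equal total expression. Sample at least five cultures of each strain, then divide them between cycloheximide and cycloheximide with 3 mM guanidine hydrochloride, which inhibits the disaggregase Hsp104. After roughly 100 minutes, compute R, the final soluble signal divided by the initial one.

Enhanced resolubilization requires two statistically supported findings: the mutant's R exceeds that of wild type, and guanidine lowers it, reinstating the decline. The latter shows that the soluble protein remains available for capture.

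The assay gives neither a release rate nor proof of net clearance. Its support comes from one Sup35 mutant across several variants and a model, so other proteins require their own baseline and disaggregase control.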